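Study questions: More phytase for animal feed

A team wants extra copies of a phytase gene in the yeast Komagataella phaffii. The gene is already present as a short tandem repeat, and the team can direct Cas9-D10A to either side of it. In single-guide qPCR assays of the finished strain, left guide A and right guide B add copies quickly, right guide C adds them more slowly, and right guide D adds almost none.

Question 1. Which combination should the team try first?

Try A with C, giving one strong nick and one moderate nick. A with B looks better, but two strong nicks can be less than additive or fail entirely.

Question 2. Should D be discarded?

No, test it with A. A guide that achieves little alone can multiply a strong partner's effect.

Question 3. How should the team decide?

It should compare copies gained per generation for singles and pairs in this construct, because position changes strength. The limited evidence comes from Saccharomyces, so including A with B checks whether the pattern transfers.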